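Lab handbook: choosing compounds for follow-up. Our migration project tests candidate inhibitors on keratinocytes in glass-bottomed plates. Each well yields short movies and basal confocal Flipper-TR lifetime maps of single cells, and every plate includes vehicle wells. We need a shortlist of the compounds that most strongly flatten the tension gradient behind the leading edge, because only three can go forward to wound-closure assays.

1. **Do not rank by edge-to-centre contrast.** The outer 1–2 µm stays high without protrusion, probably because it includes unadhered membrane reading about 0.25 ns longer. A fully effective compound could therefore look mediocre.
2. **Assign fronts and rears from motion.** The gradient follows the direction of travel. Keep stalled cells, using their whole perimeter, so that strong inhibitors are not lost.
3. **Bin lifetime every 0.5 µm by edge distance d.** This distinguishes the narrow rim from the long decline.
4. **Cut where pooled rear profiles flatten, usually at 2–3 µm.** Fronts carry the same rim, so trim them equally.
5. **Fit τ(d) = a − G·d out to 10–12 µm, or to an earlier plateau.** Use one window throughout so that wells are comparable.
6. **Include arrested wells.** Treatment with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide shows what complete flattening looks like.
7. **Shortlist by the reduction in G relative to vehicle.** The window is not benchmarked, so confirm that the ranking survives a cutoff 1 µm deeper.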